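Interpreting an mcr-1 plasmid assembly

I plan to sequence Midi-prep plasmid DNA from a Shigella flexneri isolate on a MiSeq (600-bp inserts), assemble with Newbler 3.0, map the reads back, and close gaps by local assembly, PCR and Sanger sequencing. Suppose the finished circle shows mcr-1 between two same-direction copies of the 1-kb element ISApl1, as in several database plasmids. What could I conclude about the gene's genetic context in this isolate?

The main concern is that a 600-bp insert cannot span a 1-kb element, so the assembler might collapse the ISApl1 copies or join their flanks incorrectly. Mapping the same reads back cannot settle those long-range connections, and resemblance to database plasmids is not independent proof.

The room for error is nevertheless small. Reads crossing from each end of the unique mcr-1 segment into ISApl1 show which end of the element lies there, establishing orientation without spanning it. Newbler also generally breaks contigs at unresolved repeats, making these the very gaps that PCR and Sanger sequencing will close. Products of the expected size, primed in unique DNA on either side of each copy, connect the gene to the backbone. A false arrangement would require those joins to have been inferred from local assembly alone or amplified with primers inside the repeat.

With both copies bridged during finishing, the conclusion stands: mcr-1 lies on this plasmid between directly repeated ISApl1 elements. If the usual adjacent pap2 gene is included, this is a Tn6330-type composite transposon. The structure is consistent with acquisition by ISApl1-mediated transposition, although it does not demonstrate current mobility or plasmid transfer.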